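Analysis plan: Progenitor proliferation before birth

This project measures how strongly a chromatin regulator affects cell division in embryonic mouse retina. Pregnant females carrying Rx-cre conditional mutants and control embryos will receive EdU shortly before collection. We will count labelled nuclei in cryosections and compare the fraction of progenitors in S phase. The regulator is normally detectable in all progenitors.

Each labelling fraction comes from whichever progenitors the blade passes through, whether recombined or not. With Rx-cre, deletion may be total only on the nasal side, so a dorsoventral slice can blend mutant and normal cells and understate any change. We will therefore preserve orientation, section nasotemporally and detect the regulator alongside EdU. This also tests the regional pattern, which is not well established. If it holds, nasal fractions against equivalent control positions will be our main result, with temporal fractions listed apart. EdU-positive cells still containing the regulator will be scored as undeleted.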